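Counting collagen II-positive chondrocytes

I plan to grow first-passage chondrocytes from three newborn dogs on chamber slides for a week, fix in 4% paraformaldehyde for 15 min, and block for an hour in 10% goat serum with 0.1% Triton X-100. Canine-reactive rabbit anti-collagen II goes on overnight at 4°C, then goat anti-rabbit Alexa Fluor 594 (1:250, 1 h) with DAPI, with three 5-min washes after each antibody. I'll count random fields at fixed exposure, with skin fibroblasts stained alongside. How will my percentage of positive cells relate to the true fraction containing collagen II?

The first thing to consider is whether the secondary could stick to fixed cells and make negative ones look positive. To change your count, that background would have to approach the brightness of real collagen II staining. An hour in 10% goat serum is the appropriate block for a goat secondary, 1:250 is an ordinary dilution, and your washes are adequate. Cultured chondrocytes also lack the abundant Fc receptors and tissue immunoglobulin that cause trouble in other samples, and autofluorescence is usually low in this channel. Substantial sticking should show up in your fibroblasts, and a chondrocyte well without primary would cover anything peculiar to the chondrocytes. I would not expect it to matter.

The other consideration is where the collagen sits. Secreted collagen can be masked by proteoglycan or lie over a neighbouring negative cell. These are serious issues in cartilage sections and dense pellets, but a week-old monolayer has much less matrix, and Triton gives the antibody access to procollagen inside the cells. Any error should be mostly confined to crowded patches, and scoring cytoplasmic signal around each nucleus will limit it. Some cells may have dedifferentiated during culture, but that lowers the true fraction as well as your count, so it is not a measurement error.

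Your percentage should therefore be a good estimate of the fraction of cells containing collagen II at fixation, perhaps slightly low because the weakest cells will fall below threshold. Set that threshold from the fibroblasts, apply it unchanged to all three dogs, and use DAPI nuclei as the denominator. I would go ahead as planned.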